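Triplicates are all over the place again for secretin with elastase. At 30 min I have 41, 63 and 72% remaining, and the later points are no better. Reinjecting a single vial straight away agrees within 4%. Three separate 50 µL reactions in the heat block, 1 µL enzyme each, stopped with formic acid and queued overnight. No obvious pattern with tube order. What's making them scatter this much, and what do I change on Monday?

My best bet is the 1 µL enzyme addition, since small delivery errors change the whole rate. Secretin sticking to vials overnight comes next, which an immediate reinjection wouldn't reveal. On Monday:

- Dilute the elastase fivefold in cold buffer just before use, add 5 µL to 45 µL of prewarmed substrate, and mix well.
- Use low-binding tubes and vials, and quench to 1% formic acid and about 20% acetonitrile, with an internal standard.
- Split one quenched reaction across three vials, and inject immediately and next morning.

If those vials agree throughout, the scatter arises in the reactions. Overnight loss without new fragments suggests adsorption. Growing fragments mean an incomplete quench, so check the pH is below 3 and freeze samples until analysis.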